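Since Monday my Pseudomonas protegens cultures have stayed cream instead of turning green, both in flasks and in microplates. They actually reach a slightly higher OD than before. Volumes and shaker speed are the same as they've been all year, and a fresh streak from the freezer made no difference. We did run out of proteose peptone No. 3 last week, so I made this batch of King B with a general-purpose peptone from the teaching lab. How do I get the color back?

Go back to proteose peptone No. 3, because the substitute is almost certainly the cause. Peptones vary in iron content, and a few micromolar of available iron can repress pyoverdine, the green pigment. Extra iron would also explain the slightly higher OD. Differences in phosphate or peptide composition may contribute, but the same fix covers those.

Borrow a little while you reorder, or use commercial King B or Pseudomonas agar F. Per liter, use 20 g proteose peptone No. 3, 10 mL glycerol, 1.5 g dipotassium phosphate and 1.5 g magnesium sulfate heptahydrate, at pH 7.2. Adding the magnesium from a sterile stock after autoclaving avoids precipitation. Color should return within 24 to 48 hours of subculturing.

To confirm it, inoculate washed cells into the current batch, medium made with No. 3, and the No. 3 medium plus 50 µM ferric chloride. Only the unsupplemented No. 3 culture should turn green, and a 365 nm lamp will show the difference early. If that one stays cream too, check the pH and remake it with fresh ultrapure water in acid-washed glassware, since iron may have entered elsewhere during preparation.

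If you can't get the right peptone soon, you have three reasonable stopgaps:

- Succinate minimal medium is my first choice because it avoids peptone altogether. Per liter, use 6 g dipotassium phosphate, 3 g monopotassium phosphate, 1 g ammonium sulfate, 0.2 g magnesium sulfate heptahydrate and 4 g succinic acid, adjusted to pH 7.0 with NaOH.
- Casamino acids medium suits work that needs an amino acid base. Use 5 g of a low-iron grade, 1.2 g dipotassium phosphate and 0.25 g magnesium sulfate heptahydrate per liter.
- Your existing batch may be rescued with the iron chelator 2,2'-bipyridyl. Try 100, 250 and 500 µM, and take the lowest dose that restores color, since excess slows growth.

Repeat any pigment or iron-related measurements made since Monday, as they won't be comparable with the rest of your year's data.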